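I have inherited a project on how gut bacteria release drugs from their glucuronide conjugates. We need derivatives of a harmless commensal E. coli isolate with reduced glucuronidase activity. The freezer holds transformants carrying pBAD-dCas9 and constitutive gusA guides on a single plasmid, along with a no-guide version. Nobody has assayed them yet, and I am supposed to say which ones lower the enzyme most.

Most people would begin by adding 0.2% arabinose to get plenty of dCas9. But my target is a carbon-utilization gene, and that dose can hold GusA low by itself, probably through catabolite repression. Useless guides would look effective. Giving the control arabinose too would reveal the suppression, yet leave me little range for ranking anything.

I may not need induction at all. Leak from pBAD can support around 100-fold knockdown, even when dCas9 barely shows on a blot. I will therefore leave arabinose out from the start. Since leak varies with strain, medium and copy number, this isolate needs its own pilot.

1. I will choose a few guides against the non-template strand within about 500 bases of the start codon. Alongside them go the no-guide strain, with and without glucuronide, and a gusA deletion if we have one.
2. I will dilute overnights 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar, then grow them for three hours at 37°C. Using 2–5 mM would slow growth.
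3. I will wash away the yellow product, take OD600, and permeabilize with SDS and chloroform. These guides also repress the downstream transporter, so intact cells would mix uptake with enzyme activity.
4. I will add 20 µL of cells to 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5, reading 405 nm each minute at 37°C.
5. My units will be 1000 × linear absorbance change per minute / (0.02 mL × OD600). Knockdown is induced control activity over guide activity.

I want pNPG to lift the control about 100-fold and good guides to undo most of that rise. If so, the whole collection gets screened without arabinose. Only if every guide is weak will I titrate up from a trace, rejecting any dose that depresses the control.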